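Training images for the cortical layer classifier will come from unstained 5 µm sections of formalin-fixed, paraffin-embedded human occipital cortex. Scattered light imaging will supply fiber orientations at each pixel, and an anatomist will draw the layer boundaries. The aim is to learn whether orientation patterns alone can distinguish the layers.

Slides are normally dewaxed first, but that risks training on noise. In some, possibly many, such sections, xylene leaves white matter orientations readable and removes the cortical ones.

1. Leave the paraffin in, because both tissues give orientations at that stage.
2. Shorten the exposure to avoid saturation, since wax is very bright, and scan.
3. Dewax and stain for annotation. Hematoxylin and eosin revives some cortical orientations, so rescans can be useful, though they may be incomplete.
4. Train on the paraffin scans, since this classifier must work without stains.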